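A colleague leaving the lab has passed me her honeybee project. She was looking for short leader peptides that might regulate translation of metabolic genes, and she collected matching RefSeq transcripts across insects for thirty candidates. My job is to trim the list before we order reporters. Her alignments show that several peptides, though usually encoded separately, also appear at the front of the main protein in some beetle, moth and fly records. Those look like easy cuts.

Before cutting, I need to know how often real regulators look like this. In plants, splice variation can leave about a quarter of a true regulator's homologues fused, even in distant groups. I'll therefore divide fused transcripts by fused plus separate for each candidate, requiring ten in total. I can't assume the plant threshold of 0.3 suits insects, so I'll score known insect regulatory uORFs first and draw my line above them. If there are few, the line stays provisional. Candidates just short of it remain open questions and stay on the reporter order.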